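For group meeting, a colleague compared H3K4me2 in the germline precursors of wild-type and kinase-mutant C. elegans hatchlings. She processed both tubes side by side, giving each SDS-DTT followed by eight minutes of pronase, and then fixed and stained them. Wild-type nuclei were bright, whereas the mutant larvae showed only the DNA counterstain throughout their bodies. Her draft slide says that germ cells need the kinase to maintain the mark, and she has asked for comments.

That slide may credit the kinase with what is really failed antibody entry, since the soma is blank too. Eight minutes opens some strains, but others with apparently normal cuticles require 15–30. She should redo the digestion, sampling 1–2 µL per tube every few minutes under a dissecting microscope, and halt each with L-15 plus serum once its own fragments and single cells begin accumulating. Somatic nuclei must stain before she scores germ cells. If the mutant remains whole after 30 minutes, she should report missing signal as a technical failure.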